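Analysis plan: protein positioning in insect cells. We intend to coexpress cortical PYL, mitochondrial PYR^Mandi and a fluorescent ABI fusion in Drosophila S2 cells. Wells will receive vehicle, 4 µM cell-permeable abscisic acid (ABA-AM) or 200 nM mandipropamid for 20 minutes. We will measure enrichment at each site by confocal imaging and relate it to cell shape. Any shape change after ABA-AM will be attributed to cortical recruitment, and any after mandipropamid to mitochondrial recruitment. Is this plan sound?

The detail that matters is micromolar ABA-AM in cells that also carry PYR^Mandi. In mammalian COS-7 cells, such doses can weakly activate that engineered receptor. In S2 cells this is a risk to test, and a comparison with vehicle alone cannot assign a shape change to one site. The plan therefore needs these additions.

1. We will express each receptor separately with fluorescent ABI and apply vehicle, ABA-AM and mandipropamid for the full 20 minutes, at the planned doses.
2. We will compare wrong-ligand enrichment with vehicle for both receptors, without assuming the direction of any leak.
3. If the wrong ligand recruits ABI, we will first try reducing it. For ABA-AM we will start at 200 nM, which is workable in COS-7 cells but is not a threshold for insect cells.
4. We will confirm selectivity and adequate intended recruitment with both receptors present.

We will attribute shape changes to one site only at doses that pass. If no dose does, we will replace the abscisic acid system with the gibberellin system, giving up ABI as the shared partner.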